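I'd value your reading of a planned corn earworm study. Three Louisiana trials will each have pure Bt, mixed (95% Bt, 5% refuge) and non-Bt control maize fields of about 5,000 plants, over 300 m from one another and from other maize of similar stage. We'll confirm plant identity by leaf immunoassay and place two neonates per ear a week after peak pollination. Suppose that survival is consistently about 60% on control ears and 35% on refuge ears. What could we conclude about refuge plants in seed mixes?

The refuge strategy assumes that a non-Bt plant supplies non-Bt food. That suits insects feeding on leaves and stalks, which have the plant's own genotype. Earworms eat kernels, whose embryo and endosperm also inherit genes from the pollen. A refuge plant surrounded by 95% Bt maize can therefore test negative by leaf immunoassay while bearing many toxin-producing kernels. The leaf test correctly identifies the plant, and the ear infestation measures whether it works as a refuge.

The same reasoning raises the possibility of Bt pollen reaching the controls. However, maize pollen is heavy and short-lived, and most settles within metres to tens of metres. Beyond 300 m, against the pollen of 5,000 local plants, cross-fertilisation should be roughly a fraction of one percent. Appreciably changing survival would require far more than an occasional kernel. Any such contamination would also lower control survival, making the observed penalty conservative.

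Cannibalism between the two larvae could account for some of the deaths on control ears, but the starting density is the same in both treatments. Likewise, older larvae could wander onto Bt neighbours, although earworms established inside a husk usually stay there. Neither is likely to generate a 25-point gap consistently across three trials, and deaths after movement would still be a real cost of mixing seed.

The supported conclusion is that refuge plants in this 95:5 mix produce substantially fewer surviving earworms than plants in a separate non-Bt stand. Survival is 35/60, or about 58% of the control value, a reduction of about 42%, most plausibly through cross-pollination. For equal infestation, the 5% refuge therefore performs like roughly 3% of uncontaminated plants at the stage scored. This weakens its role as a source of susceptible insects, although the effect on the speed of resistance evolution also depends on which genotypes survive and reproduce.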